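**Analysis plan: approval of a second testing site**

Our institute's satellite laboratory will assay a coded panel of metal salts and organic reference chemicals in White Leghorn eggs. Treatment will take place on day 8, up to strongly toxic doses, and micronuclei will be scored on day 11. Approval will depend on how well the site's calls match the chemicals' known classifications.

Immediate calls could fail a competent site, because toxic day-8 doses miss benzo[a]pyrene and sometimes potassium dichromate. Higher day-9 doses reveal both, on evidence still sparse enough that the site will confirm the benzo[a]pyrene response locally.

Any negative with viability under 40% below roughly 1 mg/egg will undergo day-9 range-finding, upward to the highest dose leaving at least 40% viable. One day-9 treatment will follow, with day-11 sampling. Codes will stay sealed until those retests are complete.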